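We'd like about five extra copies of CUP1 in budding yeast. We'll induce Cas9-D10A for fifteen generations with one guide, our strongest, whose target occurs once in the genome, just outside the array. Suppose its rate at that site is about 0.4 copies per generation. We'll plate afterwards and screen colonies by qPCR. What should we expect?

You needn't fear nicking every repeat, because the target is unique and lies outside them.

Picking the strongest reagent does recall processes that yield less when pushed too far. Gourd seeds soaked in a dense suspension of gene-silencing bacteria are silenced less often than in a dilute one, possibly from stress. The counterpart in array expansion arises when both flanks are nicked strongly, and the pair falls below its summed rates, perhaps because the breaks interfere.

You are nicking only one flank. In that arrangement a strong guide outperforms moderate and weak ones, and can suffice for a modest increase. Your rate also applies to the very site you'll use.

Expect a mean gain of roughly six copies, from 0.4 times fifteen, with variation among colonies. Keep your strongest guide, induce as planned, and pick clones with about five more copies than the parent.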